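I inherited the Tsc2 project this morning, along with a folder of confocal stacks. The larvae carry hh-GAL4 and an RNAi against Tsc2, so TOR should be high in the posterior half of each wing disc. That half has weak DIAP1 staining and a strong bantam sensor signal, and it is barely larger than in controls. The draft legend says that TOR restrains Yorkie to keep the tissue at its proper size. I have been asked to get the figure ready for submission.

I need transcriptional reporters before I keep that legend. I will cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, then compare posterior-to-anterior ratios with driver-only discs. Yorkie RNAi goes alongside, because a flat reporter means little unless I can make it drop.

The existing images feel like two confirmations, but high TOR can produce both with no detectable change in Yorkie. DIAP1 and bantam each protect against apoptosis, so one death-promoting response could remove both. Repeating the stains would never tell me the cause.

Next I will put DIAP1 protein beside diap1 transcription. If only the protein drops, I am probably looking at regulation that bypasses Yorkie.

I can examine localization and S168 phosphorylation, but only with transcription in view. That matters especially if we try the reverse experiment: inhibiting TOR leaves pouch Yorkie more nuclear and less phosphorylated, yet less bound to targets and less productive. I would include 29°C for that cross, since ex-lacZ can miss the effect at 25°C.

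Should the readouts disagree, I will do Yorkie chromatin immunoprecipitation at diap1 and bantam, using a disc-wide driver, with IgG, an unrelated locus and Yorkie knockdown as controls. That means 150–200 discs per genotype for a normal diap1 enrichment of just two- to threefold. Any low-TOR sample should be induced throughout grown discs 8–10 hours before dissection so that I have enough tissue.

The nearly normal size could be extra growth canceled by death. I will stain for active caspase and restore DIAP1, bantam and both, at levels that cause no overgrowth alone. Marked enlargement would support that reading.

The legend survives only if reporters fall, preferably with lower occupancy and steady unrelated genes. Meanwhile I will describe the two decreases and favor a Yorkie-independent cause, cautiously, since that rests mostly on negative evidence and the mechanism is unknown.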